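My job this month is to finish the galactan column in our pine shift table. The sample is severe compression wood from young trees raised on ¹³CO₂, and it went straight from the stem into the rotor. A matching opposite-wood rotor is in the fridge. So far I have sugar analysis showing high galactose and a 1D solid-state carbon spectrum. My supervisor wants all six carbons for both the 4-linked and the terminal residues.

Fresh does not mean mobile here. Compression-wood galactan is fairly rigid and disordered, so mobility selection and INADEQUATE would leave my column incomplete. I need to read each residue from C4 and remove the cellulose overlap.

I will collect cross-polarisation proton-driven spin diffusion spectra identically on both woods, mixing for 30 ms to stay mostly within residues. At 78.5 ppm (4-linked) and 69.5 ppm (terminal), I will subtract the opposite-wood slice from the compression-wood slice, scaled to match cellulose at 89 ppm. Only peaks that stay put under rescaling go into the table.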